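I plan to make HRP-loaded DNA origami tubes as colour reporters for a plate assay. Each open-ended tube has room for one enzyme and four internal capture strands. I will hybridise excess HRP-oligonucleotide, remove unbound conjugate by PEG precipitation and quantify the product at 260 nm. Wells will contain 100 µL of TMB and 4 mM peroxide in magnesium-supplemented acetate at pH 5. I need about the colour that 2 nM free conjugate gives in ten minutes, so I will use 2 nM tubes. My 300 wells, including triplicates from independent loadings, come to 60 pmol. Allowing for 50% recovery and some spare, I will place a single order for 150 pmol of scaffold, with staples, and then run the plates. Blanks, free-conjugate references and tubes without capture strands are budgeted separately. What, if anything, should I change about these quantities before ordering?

The volumes add up: 300 wells at 100 µL and 2 nM take 60 pmol, and half of 150 pmol leaves 75. That lets me go no higher than 2.5 nM, so each tube must give at least 80% of the colour of one free conjugate. I have not measured that, and absorbance at 260 nm counts DNA whether or not it holds active enzyme.

Four capture strands and excess conjugate should favour loading, but with room for only one enzyme, no tube can make up for an empty neighbour. PEG precipitation may cost some activity too. Any damage from attaching the oligonucleotide is already in my reference, and magnesium should keep the tubes folded for ten minutes at pH 5, so those worry me less.

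Even a full tube need not match free conjugate. The open ends should admit peroxide easily, but TMB and its positively charged oxidation products can associate with DNA. With a standard scaffold, 2 nM tubes bring roughly 30 µM of DNA phosphate, comparable to the concentration of blue product I would read. That could concentrate substrate near HRP, hold it away or alter the colour yield. Nor can I count on a boost from the more acidic surface of DNA, since pH 5 is already near the optimum for this reaction.

I think a shortfall is more likely than a gain, though I cannot predict its size, and results differ between labs, with some finding HRP more active inside origami. I am sure the margin is thin: 70% occupancy with 70% activity would require about 4 nM tubes and double the order.

I will hold the bulk order and first make a small batch with a few picomoles of scaffold, using staples I need anyway. I will titrate independent loadings against 2 nM free conjugate in the actual buffer, following the full ten minutes so that a plateau cannot fake a match. The tubes without capture strands will show any conjugate carried through PEG. Then I will order 75 pmol of scaffold for each nanomolar of tubes needed, adjusted for measured recovery.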